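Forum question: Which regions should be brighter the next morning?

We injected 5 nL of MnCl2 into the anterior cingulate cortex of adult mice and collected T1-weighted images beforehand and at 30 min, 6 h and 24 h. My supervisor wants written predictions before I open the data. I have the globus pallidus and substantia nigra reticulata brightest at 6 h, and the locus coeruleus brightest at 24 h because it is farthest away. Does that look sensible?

Best answer: Mn(II) crosses a mouse brain in a few hours, while an injection this small has nearly vanished from its site by 24 h. At roughly 5 mm/h, a speed borrowed from optic nerve, an 8 mm path takes under two hours. Your delayed scans therefore compare continuing supply with clearance, and distance tells you little.

I would reverse your predictions. Expect the locus coeruleus, a direct target, to be enhanced at 6 h and weaker at 24 h as the cortex empties. Expect the pallidum and nigra to keep gaining, possibly because the heavily loaded striatum passes manganese on.

To test this, align and intensity-normalize the images and place bilateral regions about 0.3 mm wide. From mean intensity S, calculate 100 × (S(t)/S(30 min) − 1). Compare 6 h with 24 h in a mixed model with mouse as a random effect. Confirm that the injection site faded, and inspect the neighboring fourth ventricle for spillover.

The evidence for these directions is limited, and two delayed scans cannot locate a peak or count synapses.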